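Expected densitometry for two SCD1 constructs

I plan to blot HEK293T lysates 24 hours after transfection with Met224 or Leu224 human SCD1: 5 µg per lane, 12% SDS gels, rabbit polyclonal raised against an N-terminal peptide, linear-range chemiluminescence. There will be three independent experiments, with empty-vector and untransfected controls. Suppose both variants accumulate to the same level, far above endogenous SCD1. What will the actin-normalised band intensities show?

The two variants should give essentially equal actin-normalised intensities, with a Leu224 to Met224 ratio close to 1. Both will appear as strong bands at the same position, roughly 37–41 kDa. Empty-vector and untransfected lanes should resemble each other, with a much fainter endogenous band that may be undetectable at an exposure suited to the transfected samples.

Could the substitution change antibody binding and make equal amounts look unequal? That would require residue 224 to form part of the epitope or control access to it. Your antibody recognises an N-terminal peptide that is identical in both constructs and far from that position, and SDS denaturation removes the folding that might connect the two regions. Both variants will therefore give the same signal per molecule. Their mass difference of about 18 Da is also far too small to affect transfer.

With detection in the linear range, equal accumulation will read as equal intensity, and the three experiments should show only ordinary transfection and blotting scatter, favouring neither variant consistently.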